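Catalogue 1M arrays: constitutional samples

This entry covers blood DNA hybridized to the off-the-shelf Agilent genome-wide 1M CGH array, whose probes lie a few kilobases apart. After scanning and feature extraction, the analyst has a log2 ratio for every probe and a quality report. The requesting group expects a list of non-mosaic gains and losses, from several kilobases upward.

1. Repeat hybridizations with a derivative log ratio spread of 0.3 or above. Reproducibility already declines past 0.2.
2. Set ADM-2 to 6, enable centralization and GC correction, and disable Fuzzy Zero. Scores reward length, so stricter thresholds sacrifice short real events while sparing long baseline waves.
3. Admit intervals with at least two probes and |mean log2 ratio| above 0.3, because our smallest targets span very few probes.
4. Demand that a third or more of the probes (two in three-probe intervals) reach +0.5 for gains or −0.8 for losses. This does the main cleaning, as waves rarely approach single-copy height.
5. Have two analysts examine each profile, including uncalled stretches, and judge candidates against the surrounding scatter. Software misses some visible variants.
6. Confirm by qPCR before reporting, since convincing calls can be false.
7. Validate locally with replicates, small known variants and refuted calls, because support for these cutoffs is thin and comes from custom designs. Relax step 4 if genuine ratios run low. Never use steps 3 and 4 on mosaic or tumour material, where true shifts are small.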